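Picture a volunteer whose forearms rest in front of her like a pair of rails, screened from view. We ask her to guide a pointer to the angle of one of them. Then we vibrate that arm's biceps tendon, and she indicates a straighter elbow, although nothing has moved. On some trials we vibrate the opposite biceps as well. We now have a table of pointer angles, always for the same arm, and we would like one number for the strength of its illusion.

You may want to average the lot. After all, we never asked about the opposite arm. But her brain seems to consult it anyway, probably using the difference in spindle signals when the limbs line up. Vibrate both, and you lose two or three degrees, about a fifth of the illusion. Turn that other forearm outward by ninety degrees, at the same elevation, and the loss nearly disappears. So your biggest decision is where to put the arm you aren't asking about.

How would you demonstrate this? Vibrate the judged arm every time. Have the other parallel or turned out, vibrated or quiet, and shuffle at least three repeats of all four conditions.

On each trial, give the spindles a common history by having her contract both arms' flexors at the test angle for three seconds, at thirty to fifty percent effort. Get a resting judgement. Vibrate for thirty seconds at seventy to eighty hertz and about one millimetre, and ask again while it's still buzzing. Then wait until her baseline returns. Half a minute may be far too short.

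Now for the arithmetic, in degrees above horizontal. Resting minus vibrated is the illusion. One-arm illusion minus two-arm illusion is the reduction, which you calculate per person and posture. Is it larger with parallel arms? That's the posture-by-vibration interaction in a repeated-measures analysis. Recruit enough people to detect two degrees, given your pilot's spread of paired differences.

Could turning the arm just have spoiled its vibration? Have her judge that arm in both postures, and look for similar illusions. For another check, vibrate both parallel arms, take a judgement, then stop or continue the other vibrator for thirty seconds. Continuing controls for drift, and stopping should give about three degrees more extension.

Hold these numbers loosely. Support is limited to young men's right arms, and you would need to measure afresh for visible or moving limbs, other muscles, or brief vibration.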